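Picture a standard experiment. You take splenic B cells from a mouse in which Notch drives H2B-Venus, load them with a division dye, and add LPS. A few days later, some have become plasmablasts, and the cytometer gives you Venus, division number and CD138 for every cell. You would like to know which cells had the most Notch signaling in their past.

You might just double the brightness for each division. But at equal division number, cells with more CD138 are more often Venus-low. And about half of marginal zone cells start out dim despite high Hes1, and these appear readier to differentiate. Your correction could shortchange precisely the cells you care about. So inspect the starting histogram, compare dim fractions across CD138 bins within one division peak, and measure Hes1 in bright and dim cells. The evidence is correlative, from one mouse line, so measure the effect's size yourself.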